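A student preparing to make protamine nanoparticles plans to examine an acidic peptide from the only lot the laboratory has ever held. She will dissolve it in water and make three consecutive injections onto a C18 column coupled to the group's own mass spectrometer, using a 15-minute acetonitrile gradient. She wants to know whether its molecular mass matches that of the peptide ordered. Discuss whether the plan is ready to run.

Model answer. A solute will cross a large surface that is assumed to release everything, although accumulated weak interactions can hold some back. Inhibitors called molecular tweezers, for instance, can stick to assay beads and be wrongly judged inactive. An acidic peptide injected without protamine can similarly remain in part within a reversed-phase system and enter the following run, distorting a calibration and any loading calculated from it.

That may well happen here. To mislead, however, it must change an amount that matters or introduce material from a different source. The student is measuring mass, which does not depend on how much peptide arrives, and anything carried between her injections comes from the same lot.

The plan is ready. She should inject the aqueous solution as proposed, derive the molecular mass from the observed ions, and compare it with the calculated value.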